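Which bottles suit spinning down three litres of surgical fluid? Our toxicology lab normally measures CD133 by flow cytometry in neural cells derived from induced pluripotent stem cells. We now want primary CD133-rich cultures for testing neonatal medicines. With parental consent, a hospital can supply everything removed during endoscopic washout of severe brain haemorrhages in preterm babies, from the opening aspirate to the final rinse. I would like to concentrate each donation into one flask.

A 50 mL tube should be enough. Request the first syringe of bloody cerebrospinal fluid, taken before rinsing begins, spin it at 370 × g for 10 minutes, and plate that pellet alone. Expect very roughly three-fifths of its cells to be CD133-positive by passage 3, against a quarter for rinse cultures. Concentrating everything together would probably leave you testing medicines on a less pure population. This guidance rests on few donors, so grow some rinse separately and compare the two from the same baby at the same passage.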